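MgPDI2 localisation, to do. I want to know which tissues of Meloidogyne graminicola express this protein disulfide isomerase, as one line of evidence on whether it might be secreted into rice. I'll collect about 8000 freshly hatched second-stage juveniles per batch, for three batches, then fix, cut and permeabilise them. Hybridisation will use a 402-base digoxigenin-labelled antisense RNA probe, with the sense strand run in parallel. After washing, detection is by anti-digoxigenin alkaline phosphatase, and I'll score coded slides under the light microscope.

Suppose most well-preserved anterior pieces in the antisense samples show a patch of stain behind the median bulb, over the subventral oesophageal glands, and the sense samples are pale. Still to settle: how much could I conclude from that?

The colour reports alkaline phosphatase activity, so it could come from hybridised probe, stuck probe or antibody, or surviving endogenous enzyme. Cut ends and cuticle can trap reagents, and gland tissue could conceivably do the same. However, the sense samples share the tissue, antibody and substrate, and receive a probe of the same length and GC content. If the transcript were absent and background were responsible, both sets should look alike. Background would have to favour the antisense probe strongly, at the same internal site across batches, which is unlikely with comparably labelled probes at equal concentrations.

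A sense probe does not test for hybridisation to a related transcript, such as another disulfide isomerase. That would require substantial nucleotide identity to survive stringent washing, which a shared active-site motif would not provide. It is a small concern unless a comparison of the 402 bases against the genome reveals a close paralogue.

The result would therefore support the conclusion that MgPDI2 mRNA is concentrated in the subventral oesophageal glands of freshly hatched juveniles. Weaker expression elsewhere, or a different pattern after infection, remains possible. Because these glands discharge through the stylet, this is a sound line of evidence that the protein might be secreted into rice. It does not demonstrate secretion, since busy secretory cells also use disulfide isomerases to fold other proteins. A signal peptide without an ER-retention motif would strengthen the case, and detecting the protein in stylet secretions or infected root tissue would test it directly.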